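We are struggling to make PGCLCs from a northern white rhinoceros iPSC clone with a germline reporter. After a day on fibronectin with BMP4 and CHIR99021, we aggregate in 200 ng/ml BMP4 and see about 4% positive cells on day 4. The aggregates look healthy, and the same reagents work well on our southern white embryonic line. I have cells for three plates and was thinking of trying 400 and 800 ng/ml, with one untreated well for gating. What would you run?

I would titrate downward and give zero as many wells as any other dose. Once cells have been preinduced with BMP4 and a WNT agonist, extra BMP4 can reduce PGCLC formation. For a clone like yours, expect the lowest dose to do best, possibly by severalfold. Gating on that untreated well could throw away the very population you want.

1. Keep preinduction to 24 hours on fibronectin, using 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Extending it or adding activin A can lower induction.

2. Prepare Advanced RPMI 1640 with GlutaMAX, nonessential amino acids and 10% knockout serum replacement. Include SCF (100 ng/ml), EGF (50 ng/ml), LIF (10 ng/ml), Y-27632 (10 µM), IWR1 (2.5 µM), forskolin (10 µM) and bpV(HOpic) (10 µM). Seed 6,000 cells in each well.

3. Divide each plate equally among 0, 12.5, 50 and 200 ng/ml BMP4. Start the three plates from separate preinductions.

4. Draw your gates with undifferentiated cells and the reporter-free parent, then apply them unchanged to all doses.

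5. On day 4, multiply the positive fraction by live cells per aggregate. Use this yield alongside percentage to pick a dose, because tiny aggregates can be rich in PGCLCs yet supply few.

6. Sort the positives and make sure that they express SOX17, TFAP2C, POU5F1 and NANOS3 and have turned SOX2 down.

7. If numbers stay low, drop one additive at a time at your best dose before increasing anything. Losing IWR1 or forskolin is likely to hurt, whereas bpV may matter little.

There is little evidence on how widely omission helps, or whether it reflects clone, subspecies or reprogramming, so titrate your next clone afresh. Even if zero wins, keep BMP4 in the preinduction, which may be where these cells get the BMP they need.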